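Things that we call off are often partly on, and when we use them as our zero, we misjudge whatever we compare with them.

Take a bacterium engineered with a T7 promoter. You can flood it with repressor and expression still levels off above background, possibly because polymerase slips in just after the DNA is copied. Add more polymerase, and the leak grows.

Or take a magnetic resonance scanner listening for faint deuterium signals. Flip the wall switch and the lights can go on making radio noise, probably because their drivers still have power. Bright and dark scans look alike, so you acquit the lighting.

Both controls leave the source in place. Now try a prediction.

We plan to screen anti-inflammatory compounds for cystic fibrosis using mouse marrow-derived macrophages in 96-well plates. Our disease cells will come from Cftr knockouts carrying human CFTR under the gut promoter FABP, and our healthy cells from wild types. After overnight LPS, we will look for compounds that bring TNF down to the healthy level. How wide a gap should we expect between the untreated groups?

Where is the source that has been left in place? It is the human gene, and tissue specificity is our repressor, our wall switch. If that fails, the gap could close, and we might decide that CFTR has no bearing on inflammation.

What you couldn't deduce is the scale. These macrophages express the transgene at roughly the RNA level of normal mouse Cftr. Expect largely normal cytokines, perhaps even lower TNF, though that evidence is thin and rescue is unproven. Such responses don't show that macrophages can do without CFTR. So build the screen on nulls lacking the transgene, with wild-type littermates, and first test the macrophages for RNA and protein from both species.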